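Staining for stress granules is meant to show whether a drug changes how cells gather RNA and protein into clumps under duress. Splicing inhibitors suppress these granules, but unstressed cells have almost none to lose. The suppression appears only when a stressor is added.

Sorting fungal variants is meant to find better enzyme secretors. Yet improved variants can resemble their parent as young germlings, probably because protein processing limits output only once secretion is heavy. Both tests can miss an effect by leaving the relevant process idle.

**Exercise**

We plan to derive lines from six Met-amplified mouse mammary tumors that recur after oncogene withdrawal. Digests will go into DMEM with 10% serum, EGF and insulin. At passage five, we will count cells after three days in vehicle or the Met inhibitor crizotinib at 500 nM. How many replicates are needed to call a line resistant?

**Solution**

The assay blocks a receptor in cells removed from their usual signals, and blocking something idle changes little. In tumors, stroma can supply Met's ligand, hepatocyte growth factor (HGF). Without it, controls may have as little growth to lose as unstressed cells have granules. Like germlings, the cells would be judged before their distinguishing feature mattered, and replicates would only repeat a false resistance.

Met-amplified cells can still need HGF despite serum, EGF and insulin. Laboratories' results are mixed, so check each line. Add 250 ng/mL HGF from first plating, keeping a smaller culture without it. Pilot vehicle, HGF, crizotinib and both together, including a non-amplified line. Calculate doublings as log2(final count/starting count), comparing drug with vehicle at matched HGF. Choose replicate numbers from that variation, and never score resistance against a control that did not grow.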